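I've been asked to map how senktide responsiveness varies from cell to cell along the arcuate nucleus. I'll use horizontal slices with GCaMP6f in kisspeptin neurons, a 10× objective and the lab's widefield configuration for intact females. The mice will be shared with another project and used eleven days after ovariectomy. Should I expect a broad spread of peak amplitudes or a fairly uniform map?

I'd be borrowing a configuration from animals in another condition. If a condition lifts a whole distribution toward a measuring limit, its upper end piles up there, and the apparent spread reflects the instrument. My strongest cells could all reach the same raw value. Their ΔF/F0 would then depend only on their baselines, and I'd be mapping resting brightness while calling it responsiveness.

I can't predict the real spread, but this distortion is likely enough to plan for. Gonadectomy can raise resting GCaMP6f fluorescence in these neurons severalfold, even without more baseline events or evidently more protein, and it strengthens senktide responses too.

Before mapping, I'll test maximal senktide on an ovariectomized slice, with an intact one for reference. Keeping exposure and gain, I'll dim the light until the resting 90th percentile lies below about 30% of range. I'll record that power and make sure the brightest cells remain unsaturated throughout the response.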